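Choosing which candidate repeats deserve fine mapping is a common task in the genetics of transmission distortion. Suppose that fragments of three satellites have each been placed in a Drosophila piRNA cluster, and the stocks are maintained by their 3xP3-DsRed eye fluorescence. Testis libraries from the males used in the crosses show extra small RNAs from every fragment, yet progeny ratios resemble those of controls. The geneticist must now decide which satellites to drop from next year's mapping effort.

None can be dropped yet. A strong marker promoter inside a cluster may leave small RNAs abundant but inactive, although the evidence comes from one construct. Remove DsRed with Cre if loxP sites flank it, or otherwise by editing. Verify by PCR that each fragment remains, then repeat the crosses and sequencing with parental, marked and marker-free chromosomes in one background. Rank candidates by the marker-free results, and corroborate by raising the RNAs from their native loci. Kipferl knockout qualifies only once replicated sequencing shows those RNAs rising in testes of the assayed genotype.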